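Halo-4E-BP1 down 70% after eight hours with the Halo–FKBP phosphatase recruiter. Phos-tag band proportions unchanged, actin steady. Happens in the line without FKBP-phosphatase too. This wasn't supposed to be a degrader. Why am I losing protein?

Your recruiter itself is most likely depleting the fusion, as chloroalkane bridges can do to some Halo-tagged targets without dephosphorylating them. The mechanism is uncertain, but one candidate is hydrophobic tagging. Once attached covalently to HaloTag, an exposed greasy group such as the FKBP ligand could destabilise the fusion or make it look misfolded, so quality control clears it. That is how HyT degraders work. Loss in the line without FKBP-phosphatase shows that your intended recruitment isn't required, and the unchanged Phos-tag pattern fits removal of all phosphoforms alike.

The other possibilities are that the labelled fusion becomes insoluble or harder to detect. Check these first by lysing directly in hot SDS buffer and blotting for total 4E-BP1. If the fusion signal returns, change your extraction or detection. This matters especially if you use a fluorescent Halo ligand, because the recruiter occupies its site. Endogenous 4E-BP1 on the same blot is a free control and should stay steady if the tag is responsible.

Then run one eight-hour experiment in the line without the phosphatase. Compare DMSO, recruiter, free FKBP ligand, and recruiter after a 30-minute block with 1 to 5 µM TMR Halo ligand. Add recruiter plus 10 µM MG132, along with blocker-only and MG132-only lanes. Rescue by both the block and MG132, with no effect of free FKBP ligand, would strongly support proteasomal loss triggered by Halo binding. If only the block rescues, try 100 nM bafilomycin A1 for lysosomal clearance. Judge these inhibitor lanes on abundance alone, since both drugs can disturb mTOR signalling.

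For the fix, change the tag pair before abandoning the phosphatase. Put bromoTAG on 4E-BP1 and recruit your FKBP12(F36V)-phosphatase with the non-covalent bridge BDPIC, starting at 100 nM for two hours. Each pairing needs validating, so check that total protein holds and that any shift requires active phosphatase.

If you stay with Halo, check that your construct is HaloTag7, as older versions are more easily destabilised. Then try a recruiter with a more polar or different-length linker, or move Halo to the other terminus. Meanwhile, test three- and tenfold lower doses at 0.5, 1, 2 and 4 hours in the phosphatase line, looking for dephosphorylation before loss. Include 250 nM Torin1 for an hour as your reference shift. If no window appears, swap the tags, putting FKBP12(F36V) on 4E-BP1, and check that the Halo-phosphatase survives treatment.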